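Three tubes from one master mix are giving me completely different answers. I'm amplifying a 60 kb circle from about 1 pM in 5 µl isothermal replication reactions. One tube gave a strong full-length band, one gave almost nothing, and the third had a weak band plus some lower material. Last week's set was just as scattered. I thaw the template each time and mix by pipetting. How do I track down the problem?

My best bet is uneven delivery of intact template. You have about three million copies per tube, so sampling noise is negligible, but 60 kb DNA disperses slowly, sticks to plastic when dilute, and is damaged by pipetting and repeated thawing.

I'd address these in order:

1. Fix the template handling. Check the stock for supercoiled DNA on a gel, then keep a working aliquot at 4°C. Dilute it fresh in low-binding tubes, using wide-bore tips and gentle flicking, and avoid transfers below 1 µl.
2. Mix the complete reaction thoroughly, since viscous enzyme stocks settle. Mix everything else first, add template to the bulk, stir gently, and dispense on ice.
3. Limit evaporation, which matters at 5 µl. Use a heated lid or oil overlay, or scale up to 10 µl.

To tell these apart, run three sets of four tubes: your usual method, fresh template added to the bulk before splitting, and a control oriC plasmid of about 10 kb added the same way. If only your usual method scatters, handling was responsible. If the small plasmid also scatters, look at mixing, evaporation and block temperature. If both 60 kb sets scatter, prepare new template and try 10 pM, which gives shorter products less opportunity to take over.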